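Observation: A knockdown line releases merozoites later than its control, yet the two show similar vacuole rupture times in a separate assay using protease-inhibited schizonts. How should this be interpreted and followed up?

The knockdown may delay a step after vacuole rupture, such as red cell membrane poration, cytoskeleton breakdown or final rupture, but these data do not rule out an earlier defect. Assuming the inhibitor was E64, it blocks the final steps and can also delay and scatter vacuole rupture itself. That may hide a real difference even when both lines are treated alike, particularly if the gene acts through an E64 target. This effect is not seen everywhere, so check it in your lines. The assays may also differ in parasite age, knockdown depth or sensitivity.

I would follow up in this order:

1. Time both events in the same cells without E64. Hold tightly synchronised schizonts in 1 µM compound 2 for 3 to 4 hours, wash, and image every 5 seconds at 37°C. Use DIC, ideally with a vacuolar fluorescent marker. A longer interval from vacuole rupture to release confirms a late defect.
2. Run E64-treated cells from the same preparation. If the knockdown's vacuole rupture lags the control's only without E64, suspect masking by the inhibitor, or a scoring effect. If all differences vanish after the hold even without E64, suspect slower maturation or signalling at or upstream of PKG.
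3. If the defect is late, add fluorescent phalloidin to time poration without E64, and blot for SERA6 processing and spectrin cleavage. Normal SERA5 processing would argue that SUB1 activity is intact.

Aim for at least 50 cells per condition in three independent experiments, scored blind, and confirm knockdown each time. Count cells that never rupture too, because timing only the successful ones can make an impaired line look normal.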